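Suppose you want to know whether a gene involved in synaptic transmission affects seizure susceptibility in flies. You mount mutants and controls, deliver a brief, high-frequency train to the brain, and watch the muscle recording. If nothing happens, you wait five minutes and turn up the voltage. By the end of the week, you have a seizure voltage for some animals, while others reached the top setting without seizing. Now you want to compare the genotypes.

A quick analysis would assign those quiet flies very high thresholds, and could announce resistance in a mutant that began as susceptible as its control. Your unsuccessful trains can apparently protect a fly from later ones. Five minutes need not erase that protection, and genotypes can acquire it unequally.

So randomly allocate fresh flies of each genotype to two schedules. Take one set from 5 to 30 V in 5 V steps. Start the other well above the typical responder's threshold, say at 20 V, and climb to the same ceiling. Keep trains and rests identical, stop at the first seizure, and verify that quiet flies still have giant fiber responses.

Now compare the fractions seizing, using Fisher's exact test between genotypes within each schedule. If thresholds were fixed, where you started wouldn't change the fraction. Resistance under both schedules supports a baseline difference. Resistance that vanishes with the high start suggests stimulation history, and delaying another high-start group by 15 minutes checks for mounting time. The evidence here is slim and strains vary, so check your own.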